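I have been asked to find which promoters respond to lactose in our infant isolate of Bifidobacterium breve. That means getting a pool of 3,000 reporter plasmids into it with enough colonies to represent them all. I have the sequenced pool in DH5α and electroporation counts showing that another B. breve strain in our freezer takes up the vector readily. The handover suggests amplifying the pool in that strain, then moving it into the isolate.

First I will move the pool into dam⁻ dcm⁻ E. coli, keeping its diversity, and purify it there. Passage through the other B. breve sounds protective, but restriction systems differ within a species. Its methylation could leave my isolate's sites exposed and perhaps attract enzymes that cut methylated DNA, giving fewer colonies than unmethylated plasmid. Promoters would then go missing from the screen. DH5α adds its own methylation too. How often foreign methylation hurts is unsettled, so I will reconsider that donor only if methylomes match or it beats unmethylated DNA in my isolate.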